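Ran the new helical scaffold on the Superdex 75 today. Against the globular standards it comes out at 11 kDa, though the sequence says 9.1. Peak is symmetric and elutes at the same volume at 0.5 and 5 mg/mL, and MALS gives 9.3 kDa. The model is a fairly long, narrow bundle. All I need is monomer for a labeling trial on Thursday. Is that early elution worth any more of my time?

No, you have a monomer, so go ahead on Thursday. SEC reports hydrodynamic size, and a long, narrow bundle should elute a little earlier than a globular protein of the same mass. MALS doesn't depend on shape, and 9.3 kDa matches 9.1 within normal error. The symmetric peak that stays put over a tenfold concentration range backs that up.

Pool the center of the peak and aim for about 1 to 2 mg/mL (110 to 220 µM). The rest depends on your chemistry:

- For an NHS ester, use phosphate or bicarbonate at pH 8 to 8.3, free of Tris and glycine. Try a two- to fivefold molar excess of label for an hour at room temperature.
- For a maleimide, which gives a defined site if you have a single cysteine, reduce and desalt just beforehand so disulfide dimers don't form. Use a five- to tenfold excess at pH 7 for two hours.

Dissolve the label fresh in dry DMSO and keep the solvent below about 5%. At 9 kDa, cleanup is an easy place to lose protein, so use a 3 kDa cutoff if you concentrate or dialyze. Running it back over the Superdex 75 removes free label and confirms it's still monomeric, with today's trace as your reference.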